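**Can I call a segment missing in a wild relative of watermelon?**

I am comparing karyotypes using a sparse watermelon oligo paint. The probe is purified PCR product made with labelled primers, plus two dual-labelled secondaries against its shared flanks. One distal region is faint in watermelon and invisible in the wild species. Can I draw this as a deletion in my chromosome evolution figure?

**Best answer**

Not yet, because the region may just be too dim. Both strands of your probe hybridize, offering four different flanks, and you cover only half. Use four dual-labelled secondaries: both flank sequences and both reverse complements. Denature them with the probe and hybridize together. Despite possible pairing in solution, expect brighter paint, with at most five dyes per strand instead of three. Validation across species is limited, so compare two against four at matched exposure. If the region stays dark, rule out sequence divergence before claiming a deletion.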